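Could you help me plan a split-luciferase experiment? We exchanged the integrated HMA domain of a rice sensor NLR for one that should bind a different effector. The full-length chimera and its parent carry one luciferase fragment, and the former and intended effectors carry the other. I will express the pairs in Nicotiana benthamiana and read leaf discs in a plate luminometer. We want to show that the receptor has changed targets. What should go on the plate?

Add a third receptor to your first plate, made by removing the HMA domain and joining its neighbours. Luciferase complementation reports proximity to the tagged receptor, and most of your chimera is still the parent protein. The former effector could give light through those shared regions even after a clean switch.

1. Pair the parent, chimera and deletion with each effector. Include an unrelated effector for background, although it cannot tell you where the former one associates.
2. Check accumulation by immunoblot and adjust the Agrobacterium densities to even it out.
3. Score cell death separately with the helper NLR, including no-effector and no-helper spots. Let this decide whether specificity changed.
4. Test both effectors against the purified replacement domain by calorimetry or gel filtration.

If the former effector gives light with the deletion, but neither binds the new domain nor activates the chimera, it is associating unproductively elsewhere. Light, binding and cell death with the intended effector support new recognition.

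Evidence for such residual association is limited and comes from co-IP, so your deletion wells must show whether it applies here.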